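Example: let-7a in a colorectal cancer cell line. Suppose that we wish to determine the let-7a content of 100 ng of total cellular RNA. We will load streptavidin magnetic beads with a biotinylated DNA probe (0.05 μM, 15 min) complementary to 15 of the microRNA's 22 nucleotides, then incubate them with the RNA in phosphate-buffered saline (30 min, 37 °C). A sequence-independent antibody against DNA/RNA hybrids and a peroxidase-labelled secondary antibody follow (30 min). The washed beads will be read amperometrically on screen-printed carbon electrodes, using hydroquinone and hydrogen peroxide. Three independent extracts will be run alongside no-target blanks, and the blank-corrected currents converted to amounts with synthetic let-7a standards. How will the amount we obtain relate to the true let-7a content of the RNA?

What does the extract contain that my standards lack? The standards hold only let-7a, whereas colorectal cells express several closely related let-7 microRNAs. The antibody reports any DNA/RNA hybrid, so all the sequence selectivity must come from a 15-nucleotide probe at 37 °C in saline.

I look first at let-7f, which differs from let-7a only at position 12, a site that any contiguous 15-nucleotide window includes. If the probe covers nucleotides 1–15, let-7g also has just that one mismatch. I would roughly estimate the matched hybrid to melt near 50 °C, with a mismatch costing around 10 °C. These conditions are therefore not stringent enough to exclude the relatives, particularly with excess probe concentrated on beads and an antibody that can stabilise hybrids. Worse, let-7b and let-7c are identical to let-7a across nucleotides 1–15. Moving the window towards the 3′ end would separate them only by well-tolerated G·T wobble pairs.

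Would this be large enough to matter? The relatives would have to be scarce or barely captured for me to ignore them, yet together they commonly rival let-7a in abundance. As a rough illustration, an equal amount of relatives responding at half efficiency would inflate the result by 50%.

Nothing in the design cancels this. The blanks contain no relatives, the standards give only the let-7a response, and all three extracts will reproduce the same bias. Bulk RNA might slow capture somewhat, but I have no reason to expect that to offset the extra signal.

I expect the amount to overestimate true let-7a, plausibly by tens of percent to severalfold, depending on the probe window and the cell line. I would report it as let-7 family signal in let-7a equivalents. To obtain let-7a itself, I would measure the response to each synthetic relative and correct using their independently measured abundances, or use an assay validated to distinguish them.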